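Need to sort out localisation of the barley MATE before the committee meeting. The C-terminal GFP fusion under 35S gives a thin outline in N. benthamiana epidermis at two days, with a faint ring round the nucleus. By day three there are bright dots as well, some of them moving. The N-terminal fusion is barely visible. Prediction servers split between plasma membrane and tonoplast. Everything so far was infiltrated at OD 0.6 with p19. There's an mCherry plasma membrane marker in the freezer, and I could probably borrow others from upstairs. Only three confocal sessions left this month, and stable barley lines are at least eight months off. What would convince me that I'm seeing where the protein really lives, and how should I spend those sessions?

I'd be convinced by a fusion that follows one marker and separates from the others at the lowest detectable expression, across independent infiltrations. So far, the nuclear ring suggests ER, possibly protein in transit or backed up by overexpression. The late dots could be Golgi, endosomes or aggregates, so I won't build on day three.

First I'll borrow red tonoplast, ER and Golgi markers, drop p19 and try the C-terminal fusion at OD 0.05, 0.1 and 0.2, screening on a widefield microscope. An anti-GFP blot will check that it's intact (heating at 37 °C, since boiling aggregates membrane proteins). The dim N-terminal fusion can wait.

- In session one, I'll compare plasma membrane, tonoplast and ER markers in separate patches, staggering infiltrations to see 36 and 48 hours together. I need sequential scans and single-colour controls. The nucleus is the best place to look, because tonoplast passes on its vacuolar side, plasma membrane stays against the wall and ER encircles it. A cortical network would confirm ER.
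- Session two tests the favourite. For plasma membrane, I'll plasmolyse with 0.8 M mannitol and look for GFP in Hechtian strands alongside the marker. For tonoplast, I'll gently lyse protoplasts and look for fluorescent rims on the released vacuoles. The Golgi marker goes in if dots persist.
- Session three repeats the decisive comparison on fresh plants, with line profiles from about 20 cells across three plants for the committee figure.

If it stays in the ER at low expression, it could be a true resident, or the tag or host could be blocking its exit. Then I'd try a UBQ10 or inducible promoter and a longer linker or internal tag. Barley leaf protoplasts offer a native-species check within days, so they can share session three if ready.

For the committee, I'll call it localisation in transient expression, with evidence that the fusion still transports and native-promoter barley lines as the next steps.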